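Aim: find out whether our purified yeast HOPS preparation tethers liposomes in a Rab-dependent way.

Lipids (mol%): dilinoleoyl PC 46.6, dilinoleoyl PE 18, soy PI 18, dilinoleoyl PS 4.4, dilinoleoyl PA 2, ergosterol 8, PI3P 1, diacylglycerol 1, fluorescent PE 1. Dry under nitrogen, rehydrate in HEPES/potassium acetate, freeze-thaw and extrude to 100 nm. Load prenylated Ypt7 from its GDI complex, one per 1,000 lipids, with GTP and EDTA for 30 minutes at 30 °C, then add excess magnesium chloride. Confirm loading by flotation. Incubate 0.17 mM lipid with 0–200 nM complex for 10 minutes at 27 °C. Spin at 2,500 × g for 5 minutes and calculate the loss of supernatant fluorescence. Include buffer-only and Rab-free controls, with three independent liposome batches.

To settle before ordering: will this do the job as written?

Consider first what Ypt7 goes through during loading. EDTA removes magnesium and loosens the bound GDP, allowing GTP to replace it. GDI binds the GTP form poorly, so the prenyl anchors stay in the membrane, and excess magnesium then locks the nucleotide in place. Hydrolysis during the subsequent handling could switch the Rab off, but Ypt7 hydrolyses GTP slowly without an activating protein, and you add none. Flotation will confirm membrane delivery. At one per 1,000 lipids, a rough estimate is 80 to 90 Rabs per vesicle and 170 nM overall, which suits your HOPS range.

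The liposomes themselves might respond to the magnesium, since they contain about a quarter acidic lipid. However, most of that is PI, with little PS or PA, so aggregation at ordinary low millimolar concentrations is unlikely and would show in the buffer-only samples. HOPS can also bind acidic lipids, PI3P and curved membranes directly. That could produce some clustering without Ypt7, but your Rab-free titration measures exactly this contribution. Fusion should be negligible without SNAREs, and oxidation of the dilinoleoyl chains should be limited in freshly prepared vesicles over these short incubations.

The spin looks gentle for 100 nm liposomes, but that is what makes it selective. Single vesicles should barely move in five minutes, whereas large, protein-bridged clusters can sediment. Pairs and small clusters will be missed, so the signal may understate tethering, although dozens of Rabs per vesicle favour extensive networks. Clusters also remain in the same HOPS solution throughout the spin, with no wash or dilution to pull them apart. Precipitating HOPS could drag lipid down, but nonspecific precipitation should also affect the Rab-free samples.

I would go ahead and order as planned. I am fairly confident that none of these risks undermines the comparison, and a HOPS-dependent loss of supernatant fluorescence clearly exceeding that of Rab-free liposomes would support Rab-dependent tethering by your preparation.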